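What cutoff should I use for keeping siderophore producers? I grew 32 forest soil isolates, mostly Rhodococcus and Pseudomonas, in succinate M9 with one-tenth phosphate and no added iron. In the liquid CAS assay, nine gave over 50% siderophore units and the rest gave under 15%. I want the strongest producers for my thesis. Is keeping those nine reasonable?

Don't discard anything yet. Succinate can make an excellent producer look negative, and glucose does that to other strains. Regrow all 32 on succinate and 20 mM glucose in parallel, adding separate 5 mM benzoate cultures if possible.

Also try full phosphate (about 70 mM), since cutting it can sacrifice over half the yield. Dilute those supernatants and their blank fivefold in water before assaying.

Convert (blank − sample)/blank at 630 nm using desferrioxamine B standards in equally diluted medium, multiply by the dilution, and rank each isolate by its best condition.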